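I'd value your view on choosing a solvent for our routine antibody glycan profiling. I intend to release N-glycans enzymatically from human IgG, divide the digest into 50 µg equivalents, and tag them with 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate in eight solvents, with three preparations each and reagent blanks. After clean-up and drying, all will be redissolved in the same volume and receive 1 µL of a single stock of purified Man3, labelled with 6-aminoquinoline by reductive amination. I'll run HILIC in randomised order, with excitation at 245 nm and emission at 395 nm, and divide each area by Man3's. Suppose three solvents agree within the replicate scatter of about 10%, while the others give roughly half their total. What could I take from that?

I notice first that the standard and the samples carry different forms of the fluorophore. The carbamate reacts with freshly released glycosylamines to give a urea, well suited to 245/395 nm. Reductive amination gives an alkylaminoquinoline, which emits at longer wavelengths and will probably respond much more weakly there. Would that distort the comparison? Every vial gets the same amount, in the same final solution, so its response factor cancels between solvents. It only needs to give a resolved, measurable peak, and 10% replicate scatter suggests that it does. I couldn't use it to calculate absolute amounts, but it can't plausibly create a twofold difference between groups.

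Next I think about when Man3 goes in. Added after clean-up, it corrects for injection and detector variation, but not for earlier losses. A low total could therefore mean poorer labelling, precipitation or poorer retention during clean-up. That limits the mechanistic explanation, although for choosing a routine method, recovered signal is what I want. The labelling solvent is removed before injection, so it shouldn't alter fluorescence or peak shape.

The glycosylamines also hydrolyse with time into sugars that this reagent can't tag. A long, solvent-ordered delay could mimic a solvent effect, but aliquots of one digest tagged promptly together should differ by far less than twofold.

I'd take the result at face value: three solvents deliver about twice as much labelled glycan as the other five in this workflow, a gap well beyond the scatter. The best three can't be ranked with these data, and differences of roughly 10–20% could remain hidden. Their agreement doesn't establish complete labelling. I'd check in the existing chromatograms that they give the same glycan proportions, particularly for sialylated and minor species, then choose among them on reagent solubility and stability, clean blanks, safety and ease of handling.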